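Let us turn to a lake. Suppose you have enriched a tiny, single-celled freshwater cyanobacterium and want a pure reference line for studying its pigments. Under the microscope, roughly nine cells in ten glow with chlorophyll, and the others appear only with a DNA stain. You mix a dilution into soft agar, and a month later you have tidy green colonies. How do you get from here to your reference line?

Call one of those colonies pure, and you may be putting one name on several organisms. Heterotrophs can probably reach it by swimming through the gel. Yet if you dilute them away, your cyanobacterium may stop growing.

So keep some bacteria nearby, behind a barrier. Put 100,000 live helpers per mL, perhaps isolated from your enrichment, into 0.3% low-melting-point agarose medium at 35°C. Let it set, add a 0.2 µm polyethersulfone filter, and straight away spot 10 µL drops at 125 cyanobacteria per mL. Now dry those spots completely, for 30–60 minutes under laminar flow. Dissolved chemicals still cross the filter, but contaminants cannot swim about. Seal and incubate upright, avoiding condensation, for four to six weeks.

You delivered 1.25 cells per drop, so a similar colony average supports single-cell origin. Far fewer leaves it uncertain.

This is a marine technique, and success with freshwater medium is not assured. Include undiluted spots and pour plates as growth controls, and screen picked colonies for broth clouding and stained cells without chlorophyll, again after scale-up.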